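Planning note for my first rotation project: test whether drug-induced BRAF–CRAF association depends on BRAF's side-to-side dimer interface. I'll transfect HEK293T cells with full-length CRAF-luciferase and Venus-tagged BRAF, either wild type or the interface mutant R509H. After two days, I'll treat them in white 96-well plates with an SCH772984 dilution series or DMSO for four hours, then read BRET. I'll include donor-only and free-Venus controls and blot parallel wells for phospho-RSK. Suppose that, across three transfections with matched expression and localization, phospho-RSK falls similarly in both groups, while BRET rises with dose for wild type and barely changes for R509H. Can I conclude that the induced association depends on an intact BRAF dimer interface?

I first need a reason for an ERK inhibitor to bring the RAFs together. Active ERK restrains the pathway through feedback phosphorylation of SOS and the RAFs themselves, so SCH772984 should raise RAS-GTP and favor dimerization. Because the drug acts downstream, I don't have to worry that R509H changes its binding site, and the similar fall in phospho-RSK tells me that ERK was inhibited comparably in both groups.

Could the wild-type rise just be crowding? Recruiting both partners to the membrane could increase bystander BRET, which cytosolic free Venus would not fully reproduce. But R509H retains its RAS-binding domain, and its expression and localization match wild type. Crowding should therefore raise both signals, yet the mutant barely responds. The same comparison, along with the donor-only wells, disposes of an optical effect of the compound or a change in luciferase output.

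Could the mutant be unresponsive for an unrelated reason? Too little acceptor would flatten the curve, but expression is matched across three transfections. Gross misfolding is a poor explanation for a normally expressed, normally localized protein carrying the standard substitution at a central dimer contact. A mutant dimer could in principle form with its tags badly oriented for energy transfer, but the tags and linkers are identical, and weakened association is what removing that contact predicts. Endogenous RAFs will compete for partners in both groups, which could reduce my signal but gives me no separate explanation for its selective loss.

I see little risk that any of these alternatives produced the pattern, so I'll run the experiment as planned. Given those results, I can conclude that the SCH772984-induced BRAF–CRAF association measured in these cells depends on an intact BRAF dimer interface.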